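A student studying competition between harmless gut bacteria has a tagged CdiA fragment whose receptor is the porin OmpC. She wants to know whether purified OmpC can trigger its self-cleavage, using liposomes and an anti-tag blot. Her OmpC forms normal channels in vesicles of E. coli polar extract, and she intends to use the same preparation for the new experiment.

**Does normal channel activity show that these vesicles are suitable?**

No. It shows that OmpC works, but CdiA must also enter the bilayer. With BamA-binding CdiA, extract supports the receptor's own activity yet fails to support cleavage. A blank result here could therefore reflect the lipid alone.

**What should she do first?**

She should reconstitute OmpC in DMPC at about 600 lipids per protein and prepare matching empty vesicles. She should incubate about 2.5 µM receptor with 1 µM CdiA, freshly diluted from urea, at a steady 25 °C for four hours. Blotting for an N-terminal tag then gives cleaved/(cleaved + uncleaved). Fear of background is a poor reason to avoid DMPC, since the BamA-binding fragment cleaves only about a tenth without its receptor.

**Can she assume that DMPC is optimal?**

She cannot, because the preference for saturated C10–C14 phosphatidylcholines, with DMPC best, rests on one BamA-binding fragment. She should next vary headgroup and chain length, always with and without OmpC, and choose the lipid with the clearest receptor-dependent signal.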